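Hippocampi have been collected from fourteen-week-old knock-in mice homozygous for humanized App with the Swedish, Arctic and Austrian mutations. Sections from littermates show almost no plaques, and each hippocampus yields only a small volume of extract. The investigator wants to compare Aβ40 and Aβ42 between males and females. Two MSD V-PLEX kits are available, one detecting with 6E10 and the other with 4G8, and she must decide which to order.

Start with 4G8, and compare both kits on pooled extract if funds allow. The reason follows from how the signal arises.

In the linear range, write S = B + kfC/D. Here B is background, k is the response to ordinary human peptide in that matrix, f is the relative response to mutant peptide, C is concentration and D is dilution.

Quantification requires S − B to exceed roughly ten times the background standard deviation, σ. The greatest usable dilution is therefore about kfC/(10σ).

Arctic lies inside the 4G8 epitope and may lower f. The epitope map gives neither the size of that loss nor k or σ, so it cannot rank the kits. In young homozygous brain, 4G8 reportedly comes out ahead, on slender evidence and by an unknown margin. Check by measuring each kit's greatest usable dilution for each peptide, requiring acceptable linearity and spike recovery.

Ordinary standards return fC, so even the better kit may read low. The female-to-male ratio should cancel f, and Aβ42/Aβ40 cancels it if both peptides share it. Recovering C itself requires Arctic calibrators.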